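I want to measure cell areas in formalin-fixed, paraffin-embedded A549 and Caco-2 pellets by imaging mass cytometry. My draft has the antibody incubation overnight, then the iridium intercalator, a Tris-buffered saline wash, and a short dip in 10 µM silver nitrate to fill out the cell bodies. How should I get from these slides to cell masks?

I need to drop the silver dip. That sequence produces flakes containing silver and iridium, so my masks could include deposits as though they were cells, even with the cell bodies visibly stained. The flakes would show in the nuclear image too.

Iridium can stay as it is. For cell bodies, I'll choose well-stained cytoplasmic and membrane antibody channels, scale each one's 0.5th to 99.5th percentile range to 0–1, and average them. I'll segment that composite together with iridium and measure areas from the resulting masks.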